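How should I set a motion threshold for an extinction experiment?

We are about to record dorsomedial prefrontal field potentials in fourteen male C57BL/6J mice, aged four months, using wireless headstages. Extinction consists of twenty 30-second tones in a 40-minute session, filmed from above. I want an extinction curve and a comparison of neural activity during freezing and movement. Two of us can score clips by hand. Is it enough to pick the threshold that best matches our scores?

Find out first whether freezing will be scorable. Even adult males may rest a headstage on the floor or wall, nose down or head tilted. Such a mouse could be freezing or resting, so you, your colleague, and the software could all agree and be wrong. Counting those bouts could hide extinction, while dropping them loses real freezing. The evidence is thin and qualitative, with no established safe weight or benefit from habituation, so check your own setup.

1. Weigh everything, including battery, connector, and cement. Make the assembly as light, low, and centered as possible.

2. Most importantly, run a pilot before implanting all fourteen. Film habituated, unconditioned mice for the full 40 minutes with and without the device. Add a side camera, since your overhead view can miss propping. Compare locomotion, immobility, and propping time.

3. If the device produces propping or raises immobility beyond daily variation, reduce or support the load and repeat. Consider a counterbalanced tether with a commutator if you need individual bouts.

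4. Calibrate your threshold only when posture is normal. After conditioning, confirm that immobility is low at baseline and rises with tones. Report ambiguous time separately, and run your analysis counting it both ways.

5. If ambiguity stays common, report no freezing from these animals. Get the curve from a device-free cohort on the same protocol, and compare tone-aligned recordings with baseline. You will lose bout-level alignment.

6. Your recording site also lets you examine 4 Hz episodes. Apply a zero-phase 2–6 Hz filter, take the Hilbert amplitude envelope, and mark times above its median plus one median absolute deviation, both taken from before the first tone. Verify a distinct spectral peak and that 2–6 Hz power divided by 1–100 Hz power increases during conditioned tones. Describe these episodes as a neural state. The threshold is unvalidated for detecting freezing, and using it to argue that prefrontal activity encodes freezing would be circular.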